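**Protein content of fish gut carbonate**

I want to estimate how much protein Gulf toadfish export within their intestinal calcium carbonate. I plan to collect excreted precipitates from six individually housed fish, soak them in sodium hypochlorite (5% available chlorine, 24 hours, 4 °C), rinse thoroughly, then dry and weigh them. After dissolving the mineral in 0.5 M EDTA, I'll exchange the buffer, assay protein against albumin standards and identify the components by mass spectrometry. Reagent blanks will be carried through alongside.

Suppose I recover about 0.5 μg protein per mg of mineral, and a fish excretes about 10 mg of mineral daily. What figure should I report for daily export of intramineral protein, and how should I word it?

Let's start by multiplying: 0.5 μg per mg times 10 mg per day gives 5 μg per day. That is only 0.05% of the mineral's mass, so we should ask whether surviving mucus could supply it.

Suppose, roughly, that a day's precipitate carries a milligram of mucus. Each millilitre of bleach supplies about 0.7 mmol of oxidant, against about 0.01 mmol of amino acid and sugar residues. With a few millilitres, we have a large excess and 24 hours to use it. Even in the cold, dispersed precipitates should be stripped, and thorough rinsing removes the fragments. Mucus is unlikely to explain our signal.

Could we instead be losing protein? Bleach may reach some within porous grains, and buffer exchange loses small peptides and insoluble material. Those losses make our estimate conservative and belong in its definition.

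We can report: "Toadfish exported approximately 5 μg of intramineral protein per fish per day, defined as hypochlorite-resistant, EDTA-soluble protein and expressed as albumin equivalents." We should use cleaned dry mineral mass for both factors, give the spread across the six fish, and note that surface-associated protein is excluded.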